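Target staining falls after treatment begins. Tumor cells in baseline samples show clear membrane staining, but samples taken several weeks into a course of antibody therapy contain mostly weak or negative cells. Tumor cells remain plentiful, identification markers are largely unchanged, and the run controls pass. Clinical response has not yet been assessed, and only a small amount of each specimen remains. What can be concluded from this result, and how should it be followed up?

You can conclude that less target is detectable with this assay, but not yet that the tumor has lost it or become resistant. Passing controls and preserved identification markers argue against a failed run or the wrong cells being scored.

My first suspicion is that bound drug is blocking the staining antibody, particularly in flow cytometry or frozen sections. This is less likely after formalin fixation and heat retrieval, and effectively excluded if your clone binds an intracellular epitope.

- Masking predicts preserved membrane staining with a noncompeting antibody, so changing clones solves it.
- Internalization or shedding reduces surface staining with both extracellular antibodies. Cytoplasmic puncta favor internalization, while a retained intracellular domain at the membrane suggests cleavage.
- Downregulation or selection of negative cells reduces staining across epitopes, often with lower RNA.
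- Different fixation, decalcification or biopsy sites can mimic loss, and run controls won't reveal this.

Before using any tissue, check both antibodies' epitopes, time since dosing, handling records and any normal cells that should stain on the existing slides. Then incubate target-positive cells with and without saturating drug, on ice to limit internalization, and process them like the specimens. Reduced staining shows that the drug can interfere.

Next, stain one baseline and one treatment sample together with a validated noncompeting antibody, scoring membrane intensity and percentage positive blind to visit. For blocks, cut all sections in one sitting to avoid refacing losses. If staining is preserved, use another section to look for bound drug with an anti-idiotype reagent, since anti-human IgG also detects endogenous antibody. If staining remains low, use it for RNA in situ hybridization.

For now, report "reduced detectable membrane staining on treatment, drug interference not excluded." This finding alone should not change therapy. If response assessment shows progression, consider a fresh biopsy.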